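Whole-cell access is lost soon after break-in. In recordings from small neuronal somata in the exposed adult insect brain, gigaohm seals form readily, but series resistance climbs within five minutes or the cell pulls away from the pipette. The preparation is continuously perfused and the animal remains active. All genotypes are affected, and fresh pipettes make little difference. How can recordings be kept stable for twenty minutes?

Brain movement is the likeliest cause, since it can both pull the cell away and obstruct the tip. Watch a soma at high power with perfusion on, then briefly off, and check a parked pipette for drift over ten minutes.

- If the tissue pulses or jerks with flow off, wax or glue the proboscis and secure the head rigidly. In Drosophila, cut muscle 16, and the oesophagus too if feeding is irrelevant. Keep the sheath opening small so surrounding tissue supports the soma.
- If movement stops with the flow, use gravity feed at about 1 to 2 ml/min and adjust the outflow to keep the bath level constant.
- If the pipette drifts, tighten the holder, replace its gasket and relieve tension on the cable and tubing.
- If everything is still but resistance climbs, the membrane is probably resealing. Try wider, pressure-polished tips, around 5 to 8 MΩ where soma size allows, and reopen with brief suction as soon as access worsens.
- If cells swell or shrink, check osmolarity. For flies, aim for about 265 mOsm inside and 275 outside.

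After sealing, ease the pipette back until it no longer dents the soma, and release all suction after break-in. If access still fails, try perforated patch, or loose-patch recording if spikes are enough.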